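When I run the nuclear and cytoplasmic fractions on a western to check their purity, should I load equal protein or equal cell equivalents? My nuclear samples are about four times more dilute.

Load equal cell equivalents. That shows what proportion of each marker ended up in the wrong fraction, which is what a purity check needs. Nuclei usually yield less protein than cytoplasm, so your fourfold difference is unsurprising if the volumes are similar, and equal protein would overrepresent the nuclei.

- Load the same percentage of each fraction's total volume. For example, with 200 µl of cytoplasm and 100 µl of nuclear extract, load 10 µl and 5 µl. Aim for about 20 µg in the cytoplasmic lane and let the nuclear amount follow.
- Run whole-cell lysate from the same number of cells alongside. The two fractions should roughly add up to it.
- Probe every lane for tubulin or GAPDH and for lamin B1 or histone H3. Tubulin is the safer cytoplasmic marker, since some GAPDH is nuclear. Lamins and histones largely stay in the pellet after salt extraction, so use HDAC1 for soluble nuclear extracts.

If the nuclear sample won't fit in the well, scale all lanes down or concentrate it by acetone precipitation. Next time, lyse the nuclei in a quarter of the volume, and sonicate or add Benzonase so they pipette accurately.

Equal protein is the better choice when comparing the same fraction across treatments, with a total protein stain for normalization.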